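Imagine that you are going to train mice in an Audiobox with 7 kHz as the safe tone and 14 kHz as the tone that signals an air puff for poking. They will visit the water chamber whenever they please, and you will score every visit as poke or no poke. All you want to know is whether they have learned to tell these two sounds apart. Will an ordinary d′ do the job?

Those tones are a full octave apart, and the question is simply whether learning has occurred. That is an easy discrimination, and counting every visit is enough to demonstrate it.

When would we need more care? Mice in this apparatus make many very short visits without poking, probably often with no intention of drinking. On the safe tone, these get scored as false alarms. Keeping them gives a lower d′ and a higher frequency threshold than leaving short visits out. If we were narrowing the gap to find a threshold, we would inspect durations and, given a distinct short peak, report the analysis both ways.

Here, though, we have no threshold to locate, and a learned octave discrimination shows through that compression. So take the proportion of 14 kHz visits without a poke as your hit rate. Take the same proportion at 7 kHz as your false-alarm rate. Convert each to a z-score and subtract the second from the first. Keep all the visits, and call the task learned when d′ is reliably above zero.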